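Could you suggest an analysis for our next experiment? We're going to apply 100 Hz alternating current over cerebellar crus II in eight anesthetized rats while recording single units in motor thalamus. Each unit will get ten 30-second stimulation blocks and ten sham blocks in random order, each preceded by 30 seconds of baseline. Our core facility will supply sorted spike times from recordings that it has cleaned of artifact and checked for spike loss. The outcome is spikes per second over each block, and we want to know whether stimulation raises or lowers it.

Compare each unit's change from baseline during stimulation with its own change during sham. Firing drifts under anesthesia, and this pairing keeps that drift from being read as an effect of the current.

Cerebellar stimulation near 100 Hz often makes thalamic cells in anesthetized rats fire at two opposite points in the cycle. That causes trouble when spike phases are averaged into a phase-locking value, because the two groups cancel. Your outcome is spikes per second, so no phases are averaged. A spike adds one to the count wherever it falls, and the usual rate analysis is right.

1. Count each unit's spikes in every stimulation block, sham block and preceding baseline. Divide each count by 30 seconds to get a rate.

2. Subtract the preceding baseline rate from each block's rate. Keep the sign, since you want to distinguish increases from decreases.

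3. For each unit, average the ten stimulation changes and, separately, the ten sham changes. Subtract the sham average from the stimulation average to get that unit's effect in spikes per second.

4. Average the unit effects within each rat. Units from one animal share its anesthetic state and electrode placement, so they should not count as independent replicates.

5. Test the eight rat averages against zero with a two-sided one-sample t-test. The 95% confidence interval is their mean plus or minus 2.365 times their standard error.

6. Plot the unit effects grouped by rat, with each rat's average marked, and give the baseline rates so that readers can judge the size of the change.

Report the mean effect and its interval. Conclude that stimulation raises firing if the interval lies above zero, that it lowers firing if the interval lies below zero, and otherwise that you detected no change in average rate.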